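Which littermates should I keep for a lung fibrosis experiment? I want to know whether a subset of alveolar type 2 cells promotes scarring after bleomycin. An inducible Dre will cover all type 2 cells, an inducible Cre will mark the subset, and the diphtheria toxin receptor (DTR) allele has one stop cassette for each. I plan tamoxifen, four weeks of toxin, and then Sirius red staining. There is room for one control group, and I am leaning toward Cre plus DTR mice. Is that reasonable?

I would keep the Dre plus DTR littermates, and give them the same bleomycin, tamoxifen and toxin as the ablation group.

The reason comes from liver. With Alb-DreERT2, p16-CreERT2 and a double-stop DTR allele, four weeks of CCl4, tamoxifen and toxin leave very mild extra fibrosis in zones 1 and 2, possibly through leakage of the one stop that remains after Dre acts. It needs the broad driver and DTR, but not Cre. Should lung behave similarly, your proposed control would miss that scarring, and you would blame it on losing the subset. Dre plus DTR mice ought to give a fairer baseline.

Check first with a few of those mice on your full schedule, half on toxin and half on vehicle, beside toxin-treated mice without Dre. Score the sections blind and by region, including tissue away from the main lesions. If any excess approaches your expected effect and is worse with toxin, try a lower dose and recheck both scarring and clearance. Give your one control slot to Dre plus DTR.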